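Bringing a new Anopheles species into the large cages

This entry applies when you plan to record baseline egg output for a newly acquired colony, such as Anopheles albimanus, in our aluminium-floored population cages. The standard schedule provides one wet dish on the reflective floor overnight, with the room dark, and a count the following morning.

1. Clean the floor and search it after each of two dark collections. An. gambiae often lays on such floors, and other species could too, lowering dish counts.
2. If floor eggs are rare, keep the schedule, as little is being lost.
3. Otherwise, alternate darkness with dim, all-night light on the dish, since improvement is not assured. Clean nightly and keep the dish stationary so that nights are comparable.
4. Count floor and dish eggs to find the dish's share. If lighting raises it, light every collection in all cages under comparison.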